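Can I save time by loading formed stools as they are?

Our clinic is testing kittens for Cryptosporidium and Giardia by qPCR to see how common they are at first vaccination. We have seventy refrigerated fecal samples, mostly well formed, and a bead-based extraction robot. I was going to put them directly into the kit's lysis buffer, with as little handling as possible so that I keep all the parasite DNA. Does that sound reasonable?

I would try washing them first, including the formed ones. Direct bead extracts of feline stool can be almost universally inhibited, so you could undercount infections. Losing DNA is a smaller risk than it seems, because it dissolves poorly in the wash solvent.

Working in a hood with chloroform-resistant tubes, combine 100 mg of homogenized stool with 1 mL of chloroform:methanol (2:1 by volume). Mix hard for 30 seconds, vortex for 10, and spin at 2,000 rpm for 5 minutes, adjusting if separation is poor. Remove both liquids to halogenated waste, sparing every solid, even at the interface. Dry at 40°C for 10 minutes or until solvent-free, then begin the kit.

That can recover around three to four cycles. Evidence is limited to one platform, so compare some washed and unwashed aliquots. Switch if known positives appear no later and a fixed spike of unrelated DNA lags less behind same-run water controls. Keep that spike in routine testing, and dilute or repurify any negative that still lags by over three cycles.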